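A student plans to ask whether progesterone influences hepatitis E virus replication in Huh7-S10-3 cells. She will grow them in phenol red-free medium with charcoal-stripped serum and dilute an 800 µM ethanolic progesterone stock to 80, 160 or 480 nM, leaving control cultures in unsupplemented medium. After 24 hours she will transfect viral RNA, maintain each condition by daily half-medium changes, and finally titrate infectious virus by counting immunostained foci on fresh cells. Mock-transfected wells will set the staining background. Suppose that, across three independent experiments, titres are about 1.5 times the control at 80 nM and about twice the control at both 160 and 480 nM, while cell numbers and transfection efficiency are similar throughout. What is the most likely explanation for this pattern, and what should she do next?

Progesterone most likely raises infectious virus production, with the effect levelling off at about twofold. Because the controls received no solvent, ethanol could in principle be responsible. However, the dilutions leave only 0.01%, 0.02% and 0.06% ethanol, amounts unlikely to double a titre, and half-medium changes at the same concentration do not make it accumulate. Tripling the ethanol between 160 and 480 nM also adds nothing, whereas a plateau fits a saturable hormone response. Similar cell numbers and transfection efficiency argue against differences in growth or delivery. The hormone explanation holds, so she should next use receptor knockdowns to find the mediator and a replicon, with routine matched vehicle, to separate RNA replication from assembly and release.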